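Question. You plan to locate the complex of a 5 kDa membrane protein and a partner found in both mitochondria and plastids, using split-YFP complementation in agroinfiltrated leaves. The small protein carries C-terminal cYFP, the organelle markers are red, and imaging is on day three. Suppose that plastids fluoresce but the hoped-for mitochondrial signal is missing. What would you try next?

Model answer. One tagged form is representing a protein smaller than its tag. Added bulk can block one activity and spare others. In the parasite Toxoplasma, a large tag on a kinase can impair gliding, probably through its size, while the line remains usable in other assays.

Here the 9 kDa cYFP may cover a mitochondrial targeting signal while sparing delivery to plastids, so "plastids only" could be false.

Reciprocal pairings can both fluoresce and still reveal different organelles. I would therefore swap the fragments, even though nYFP is larger, and image both pairings against every marker. Next I would move the tag to the N-terminus and titrate the inoculum from a total OD600 of 0.3. No single configuration can exclude mitochondria.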